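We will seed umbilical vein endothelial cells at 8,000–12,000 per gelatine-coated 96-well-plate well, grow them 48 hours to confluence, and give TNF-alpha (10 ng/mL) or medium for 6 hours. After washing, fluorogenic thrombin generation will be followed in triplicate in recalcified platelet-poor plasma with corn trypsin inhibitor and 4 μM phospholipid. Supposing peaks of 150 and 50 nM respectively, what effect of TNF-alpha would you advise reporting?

Six hours of TNF-alpha is well suited to inducing endothelial tissue factor. Corn trypsin inhibitor suppresses contact activation, and both groups receive the same plasma and phospholipid, so a higher peak should reflect a change in the cells.

Seeding varies by about 20% either way, which could alter the amount of procoagulant surface. However, 48 hours of growth to confluence narrows that variation, and every monolayer covers the same area. The added phospholipid also reduces dependence on cell membrane for assembling coagulation complexes. Even if the extreme 1.5-fold seeding difference persisted, always favoured the treated wells and raised the peak proportionally, it could not explain a threefold change. In practice, peak thrombin usually rises less than proportionally with tissue factor, and seeding variation should not track treatment.

The treated wells could also lose cells during washing or expose more matrix. Substantial injury would complicate the interpretation, but this dose and duration ordinarily activate these cells while leaving the monolayer largely intact. Washing removes most soluble cytokine, which does not itself trigger plasma clotting.

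Calibration errors need not cancel completely. Shared plasma colour and the slight optical effect of a monolayer should affect both groups alike, whereas substrate depletion and inner filtering are greater where more thrombin forms. Standard calibration corrects for these, and any residual error would tend to understate the higher peak rather than create the difference.

The appropriate report is that TNF-alpha pretreatment increased peak thrombin generation threefold, from 50 to 150 nM, an increase of 100 nM or 200% over medium-treated cells under these assay conditions. This supports a more procoagulant endothelial phenotype. Tissue factor induction is the likely explanation, although the peaks neither establish that mechanism nor imply a threefold rise in tissue factor itself.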